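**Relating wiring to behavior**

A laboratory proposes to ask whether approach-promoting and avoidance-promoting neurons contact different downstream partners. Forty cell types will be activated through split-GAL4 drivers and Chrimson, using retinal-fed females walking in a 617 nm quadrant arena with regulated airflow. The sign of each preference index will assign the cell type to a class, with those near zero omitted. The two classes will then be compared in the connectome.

Build the classes from each line's difference from an empty split-GAL4 control, carrying the same Chrimson effector and tested alongside it in the same arena. This control is attracted to the red light, unlike empty conventional GAL4. Sorting by raw sign can fill the approach class with neutral or mildly aversive cells, while discarding avoidance candidates near zero. The wiring analysis would inherit those errors.

Rear, feed and illuminate all genotypes alike. Obtain one index per group, (number in light − number in dark) / total, from the last five seconds of the original and swapped light periods. Calculate ΔPI as the line mean minus the control mean. Its standard error is √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and group count. Adjust for multiple testing.

Because a gap could reflect the stocks themselves, check that it shrinks when both genotypes go without retinal. Also try independent drivers, and examine the brain and nerve cord for stray expression. Take the supported cell types into the connectome analysis, labeled by the sign of ΔPI.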